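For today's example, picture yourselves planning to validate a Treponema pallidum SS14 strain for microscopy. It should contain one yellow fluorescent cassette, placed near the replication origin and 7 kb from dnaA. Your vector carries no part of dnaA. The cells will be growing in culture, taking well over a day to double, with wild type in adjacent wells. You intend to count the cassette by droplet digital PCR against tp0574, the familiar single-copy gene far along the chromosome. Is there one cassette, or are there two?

Look at the two addresses: the cassette is beside the origin, and the reference is a long way off. In SS14, that pairing makes one copy read about a third to two-thirds too high, despite the slow growth. Even the native locus in cultured wild type reads high. You could get 1.5 and throw away a perfectly good strain.

Our best explanation is that chromosomes caught partway through replication hold extra origin DNA, though an undercounting tp0574 assay remains possible. Either way, you move the reference next door, to dnaA, and most of the excess goes.

Cut the DNA so that tandem cassettes come apart and your amplicons stay whole. For each assay, take the negative natural logarithm of the fraction of negative droplets. At equal input, divide the cassette value by the dnaA value.

Don't demand exactly 1, because single copies still wander about a fifth either way. Harvest several wild-type wells identically, and measure their native insertion site against dnaA. That is your yardstick. If your strain fits it, has no vector backbone and sequences correctly, take it to the microscope.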